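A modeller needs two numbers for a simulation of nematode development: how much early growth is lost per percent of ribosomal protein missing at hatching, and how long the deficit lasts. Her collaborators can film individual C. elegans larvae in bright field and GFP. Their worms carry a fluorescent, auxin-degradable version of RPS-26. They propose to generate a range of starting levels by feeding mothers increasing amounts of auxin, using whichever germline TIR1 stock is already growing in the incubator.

**Question 1. What decides whether these movies can supply either number?**

The promoter driving TIR1 decides it, because both numbers require a real starting deficit. Mothers with gld-1p can produce normal hatchlings even on 1 mM auxin. Dividing a growth difference by a deficit near zero gives noise, and there is no recovery to time. The collaborators should use sun-1p, which is expressed in the germline and early embryo. The ubiquitous eft-3p also lowers hatchling protein, but adds depletion in the mother's soma. This comparison rests on one protein and unequal treatments, so they should confirm depletion in a pilot.

**Question 2. How should they produce and measure the deficit?**

They should make tag and driver homozygous, rear mothers without auxin to L4, and transfer them to 250 µM IAA for 24 hours at 25°C. Untreated mothers of that strain provide controls. Embryos at the 1.5- to 2-fold stage go into individual auxin-free chambers with plenty of food and are imaged every 10 minutes. About 100 animals per condition over three experiments is a reasonable plan.

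Concentration C is background-subtracted fluorescence divided by body area. The deficit at hatching is D = 1 − C(treated)/C(control), and it should be about 0.10-0.15. They can adjust the dose around 250 µM, but no response at high doses calls for another driver.

**Question 3. How are the model's inputs calculated?**

They should estimate volume V from straightened outlines, assuming rotational symmetry, and apply a three-point median filter. Robust regression of ln V on time over hours 2.5-6 gives the growth rate g. The percent growth lost per percent protein missing is [1 − g(treated)/g(control)]/D. Tracking D until it is indistinguishable from zero gives the duration, which should fall largely within L1. Later growth windows would understate the cost. Both numbers describe a small deficit at hatching, whether it arose in mother or embryo.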